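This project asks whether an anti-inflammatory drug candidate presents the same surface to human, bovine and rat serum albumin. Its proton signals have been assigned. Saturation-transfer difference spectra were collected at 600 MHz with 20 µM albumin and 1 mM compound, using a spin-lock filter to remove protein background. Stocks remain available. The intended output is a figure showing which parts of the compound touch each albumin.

STD signals arise when a ligand picks up saturation from a protein and carries it back into solution. That same exchange can broaden protons whose shifts change on binding, so a close contact may leave no measurable signal. Automatic normalization would then exaggerate the importance of whichever groups stay sharp.

**Eligibility for quantification.** Before selecting reporter protons, we will overlay each off-resonance spectrum with the free compound recorded in identical buffer at the same field and temperature. We will compare all assigned widths and heights, also without the spin lock, which suppresses broad lines. Signals already broad without albumin will be classed as undetermined.

**Datasets without marked selective broadening.** We will calculate STD = (I_off − I_on)/I_off and normalize to the strongest proton. Only these datasets will be compared numerically.

**Datasets with severe, selective, albumin-induced broadening.** We will replace percentages with a drawing that distinguishes broadened protons, which are probably involved, from surviving protons with clear STD. Only sharp groups lacking STD will be labelled "no contact detected."

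**Verification.** We will check whether higher ligand excess narrows affected lines. Broadening will not be converted into distance or affinity.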